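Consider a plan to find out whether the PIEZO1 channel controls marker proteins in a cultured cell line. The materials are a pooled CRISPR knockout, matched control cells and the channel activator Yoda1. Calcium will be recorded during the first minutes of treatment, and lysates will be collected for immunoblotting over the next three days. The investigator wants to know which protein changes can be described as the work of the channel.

Each protein needs its own test of dependence. It is tempting to confirm that the knockout has lost its calcium response and then blot only the controls. However, in pooled PIEZO1 knockouts of MDA-MB-468 breast cancer cells, Yoda1's acute calcium rise is abolished, while the later gain of vimentin and loss of E-cadherin protein in 0.5% serum are only partly reversed. In other systems, slow effects often disappear with the channel. Results differ between labs, so check the line you are using.

Treat knockout and control cells side by side with vehicle or Yoda1 at the working dose. Measure each protein at the time your claim concerns, and compare the Yoda1-versus-vehicle response between the two populations. Credit PIEZO1 only with the portion that the knockout eliminates.

Leave any remainder unassigned, since it might reflect either another drug target or channel activity surviving in the pool. Before calling it off-target, try the same comparison in validated null clones, where a persisting response cannot require PIEZO1. Describe each change as Yoda1-induced until its dependence has been shown.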